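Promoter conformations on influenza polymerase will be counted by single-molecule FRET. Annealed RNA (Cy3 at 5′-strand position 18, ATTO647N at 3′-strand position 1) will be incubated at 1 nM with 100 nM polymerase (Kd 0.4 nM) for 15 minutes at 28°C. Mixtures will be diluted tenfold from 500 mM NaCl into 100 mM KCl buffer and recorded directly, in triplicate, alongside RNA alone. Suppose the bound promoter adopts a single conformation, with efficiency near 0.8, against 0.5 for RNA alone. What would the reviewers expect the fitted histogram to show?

Each diffusing molecule gives a burst with its own FRET efficiency, so the histogram counts bound and free RNA in roughly the proportions present during recording. The relevant concentrations are therefore those after dilution, namely 0.1 nM RNA and 10 nM polymerase.

Could dilution release enough RNA to resemble a second conformation? Polymerase remains 25-fold above the Kd and in hundredfold excess over RNA, so occupancy at equilibrium is 10/10.4, or about 96%. Before dilution it would be over 99% at the same Kd. Lowering the salt generally strengthens protein–RNA binding, so the buffer change is unlikely to work against this.

Reviewers should expect one dominant peak near 0.8, well described by a single Gaussian and broadened by photon-counting noise. Free RNA should contribute at most a few percent near 0.5, probably appearing only as a faint tail. The RNA-only control should give a single peak near 0.5. Any donor-only events will lie near zero and are routinely excluded. All three replicates should show the same clear shift.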